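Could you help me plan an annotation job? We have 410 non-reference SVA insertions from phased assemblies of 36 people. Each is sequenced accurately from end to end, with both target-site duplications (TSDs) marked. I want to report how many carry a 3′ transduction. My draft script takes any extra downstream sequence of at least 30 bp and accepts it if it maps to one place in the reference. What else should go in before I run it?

Remove both filters, because each discards real events. Transductions can be about 9 bp long, often just the parent's TSD, and longer ones can map repeatedly because sibling insertions carry them too.

Align each insertion to its subfamily consensus. Keep all non-SVA sequence before the downstream TSD, except poly(A) and isolated tail substitutions. Leave repeats unmasked, and require neither an internal tail nor a second polyadenylation signal.

For short segments, choose candidate parents by subfamily and shared variants, then align the whole insertion to them with their flanks. Accept extra bases that match immediately after a parent's tail, starting with that parent's TSD. Label unmatched segments unresolved.

For longer segments, set aside hits followed by poly(A) or enclosed with an SVA in one TSD pair. The origin lacks these features and is usually present in chimpanzee. Check that insertions sharing a segment agree on its origin.

The false-positive rate is unmeasured, so test unrelated SVA flanks to choose your shortest trusted match. Report the rate with and without short calls.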